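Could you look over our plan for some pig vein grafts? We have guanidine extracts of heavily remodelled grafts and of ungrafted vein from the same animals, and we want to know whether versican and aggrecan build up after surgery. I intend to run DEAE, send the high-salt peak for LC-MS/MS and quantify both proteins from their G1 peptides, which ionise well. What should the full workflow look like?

A quick result from that peak could understate accumulation in the grafts, or even suggest a decline. High salt selects molecules carrying glycosaminoglycans, while cleaved G1 fragments without chains elute earlier. The more cleavage a sample has, the more G1 you discard.

**Measure total extractable G1 in the unfractionated extract.** In aneurysmal aorta, proteoglycans are enriched only about threefold overall, and G1 ends up weaker than before fractionation. G3 tends to rise, so protein totals can conceal both shifts. The evidence is thin and comes from human tissue, so pilot both your grafts and your control veins.

1. Dialyse each extract into buffer containing 150 mM NaCl at pH 7.5, and set some aside before loading.
2. Run the DEAE gradient, saving the flow-through, the early peak at roughly 250–600 mM and the late peak at 650–900 mM. Place the cuts using absorbance at 280 nm and a dimethylmethylene blue assay.
3. Deglycosylate and trypsinise everything the same way, then inject equal peptide amounts. Do not expect GluC to improve coverage.
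4. Add up intensities in 50-residue bins and plot log2(late peak/extract) along each domain map. Chain attachment regions will be poorly covered. Compare fractions within animals by repeated-measures ANOVA with Bonferroni correction.
5. Read each unlogged ratio as approximately f/p, where f is the recovery of molecules containing the peptide and p is total protein recovery. The column helps only when f exceeds p.
6. For chain-bearing forms, try G3 peptides alongside G1 in the late peak. Report the domains separately, remembering that G3 may belong to intact molecules or C-terminal fragments.
7. Immunoblot the fractions. Versikine should favour the extract and early peak, while large versican, biglycan and decorin should favour the late peak. That pattern means the column worked and separated the fragments.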